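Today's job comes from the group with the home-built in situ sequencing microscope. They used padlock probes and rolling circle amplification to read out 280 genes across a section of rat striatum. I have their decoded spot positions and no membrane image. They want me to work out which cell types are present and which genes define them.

A cell type's genes vary together detectably only in bins holding enough molecules, whichever instrument detected them. Cell-sized bins could therefore make independent component analysis return individual genes, whereas roughly 40 µm should preserve even scattered types as multigene signatures.

I don't know this microscope's limit, so I'll sweep 10 to 90 µm, normalizing and fitting about 100 components each time. For each component, I'll count genes loading at least three standard deviations from its mean. I'll settle comfortably above the width where one-gene components proliferate.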